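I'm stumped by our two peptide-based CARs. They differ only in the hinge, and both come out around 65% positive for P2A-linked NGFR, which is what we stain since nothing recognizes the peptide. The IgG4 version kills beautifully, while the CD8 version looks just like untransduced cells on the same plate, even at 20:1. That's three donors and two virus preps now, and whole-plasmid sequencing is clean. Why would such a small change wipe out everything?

My bet is that the CD8 CAR protein is missing or isn't reaching the surface. P2A-linked NGFR can stain well even when the CAR doesn't accumulate.

1. Run a reducing blot of both cultures and untransduced cells for CD3 zeta's cytoplasmic region. The CAR runs above endogenous zeta (16 kDa). A faint or missing CAR band means failed expression, so retest both without P2A-NGFR, which may restore it, before blaming the hinge.
2. If expression is comparable, check surface display. Add a Strep or FLAG tag after the signal peptide in both CARs and stain intact versus permeabilized cells, or try labeled soluble target now. Intracellular-only signal means retention. If your peptide contains cysteines, they may mispair with the CD8 hinge's two, so mutate those to serine.
3. If it's displayed, suspect reach or accessibility, especially if your IgG4 spacer includes CH2-CH3. Activation by plate-bound antigen but not target cells points to reach, while no soluble target binding suggests masking or misfolding. Add a flexible linker or match the IgG4 length.

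Confirm that the tagged IgG4 CAR still kills, and keep that hinge if nothing rescues CD8.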